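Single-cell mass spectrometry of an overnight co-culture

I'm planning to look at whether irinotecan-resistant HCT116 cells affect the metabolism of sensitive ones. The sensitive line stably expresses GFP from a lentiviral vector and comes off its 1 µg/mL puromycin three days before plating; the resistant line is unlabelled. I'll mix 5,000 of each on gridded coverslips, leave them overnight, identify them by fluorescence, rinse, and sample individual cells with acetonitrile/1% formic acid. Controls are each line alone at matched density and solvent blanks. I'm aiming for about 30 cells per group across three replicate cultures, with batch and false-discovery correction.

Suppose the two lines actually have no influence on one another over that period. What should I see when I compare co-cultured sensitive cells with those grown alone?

I'll follow one sensitive cell through the experiment. It carries a lentiviral insert, makes GFP and has recently lived in puromycin, any of which might shift its metabolism. But its counterpart in the sensitive-only culture has exactly the same history, including three days to recover from selection. The label could contribute to differences between the sensitive and resistant lines, but it cancels in this comparison.

Next the cell is detached, plated and left to spread overnight. It may still be settling down by morning, but so is the control cell. With total density matched and no influence from its neighbours, it experiences effectively the same surroundings. If its GFP is dim, I might mistake it for a resistant cell, but that would contaminate the resistant group. Clearly green, individually resolved cells should be sensitive ones.

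Then it is carried to the microscope, illuminated, rinsed and left waiting for extraction. This is where I'd look hardest, because cooling and loss of nutrients can change small metabolite pools within minutes. The solvent stops metabolism only when that cell's turn arrives. To create a false co-culture effect, though, the handling would have to differ systematically, for example through much longer illumination or waits on mixed coverslips. With half the cells green and a grid to locate them, finding targets should be quick. I'd image the sensitive-only coverslips in the same way and keep the time from rinse to sampling similar, so that this stress is shared.

I therefore expect co-cultured sensitive cells to look like sensitive cells grown alone. Their profiles should overlap, with substantial cell-to-cell scatter and some variation between cultures. About 5% of features may reach an uncorrected p below 0.05, but none, or only a stray one, should survive false-discovery correction, and there should be no reproducible shift towards the resistant profile.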